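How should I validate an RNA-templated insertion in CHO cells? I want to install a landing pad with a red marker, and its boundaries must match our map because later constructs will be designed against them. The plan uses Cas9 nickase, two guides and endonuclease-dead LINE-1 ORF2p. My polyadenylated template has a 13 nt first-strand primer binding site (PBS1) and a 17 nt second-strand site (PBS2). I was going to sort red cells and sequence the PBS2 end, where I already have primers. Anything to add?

Add the PBS1 end, and lengthen both sites before you begin. At AAVS1 in HEK293T cells, your lengths leave about half of PBS1 junction reads with indels, even in sorted cells, while PBS2 is nearly clean. Both of your checks could therefore pass a poor design.

1. Make both sites 30 nt. At AAVS1 this brings PBS1 to around 80% clean with a similar insertion rate, whereas 50 nt reduces the rate. Those expectations are for a 1.1 kb cassette and stably expressed Cas9 H840A. The effect in hamster cells is not established, and accuracy varies between loci, so you need your own numbers.

2. Edit several pools independently, record the red fraction, and sort each.

3. Amplify and sequence each junction separately. Keep gel slices and analysis windows broad, or you will discard the longer and shorter products you need to count.

4. Calculate indel-free reads divided by total reads for each junction in each pool.

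5. Compare the most frequent faulty alleles with the full RNA template, and count insertions apart from deletions. In the human cells, common errors include the stretch between PBS1 and the poly(A) tail, often with extra As or a second PBS1. ORF2p may sometimes start copying on the tail, but that is only a possible explanation. Deletions of 40–80 bp also occur, and their cause is unknown.

6. Repeat both junction assays after any redesign. Payload deletions next to PBS2 sometimes turn up with 30 nt sites, although the evidence is thin.

7. Run long reads across the whole insertion, since correct ends do not guarantee an intact pad.

If errors remain at 30 nt, try different guides first, knowing that this is not a proven cure. Keep the design once both boundaries are accurate enough for your later constructs and you get enough red cells to work with.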